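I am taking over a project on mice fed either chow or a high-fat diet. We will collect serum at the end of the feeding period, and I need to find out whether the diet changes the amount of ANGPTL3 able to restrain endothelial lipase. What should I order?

Most people would reach for a total ELISA. In healthy human serum, though, that mostly counts full-length monomer, which probably cannot inhibit the lipase. Whether mice match this needs checking. I will use one mouse-reactive monoclonal for both capture and detection, leaving captured monomers no free epitope. In size-fractionated serum, trimer and monomer spikes must both raise the total, but only trimer should clearly raise this signal. I will measure ANGPTL3/8 too, compare assays in both diet groups using one trimer calibrator, and keep the ELISA only if they agree.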